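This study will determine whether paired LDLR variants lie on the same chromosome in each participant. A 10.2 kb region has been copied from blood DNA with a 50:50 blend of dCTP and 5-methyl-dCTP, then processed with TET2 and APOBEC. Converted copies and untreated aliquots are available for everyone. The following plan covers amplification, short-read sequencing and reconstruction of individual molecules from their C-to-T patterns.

The post-conversion PCR will also contain 5-methyl-dCTP. Although standard nucleotides would preserve the patterns, they can fail to produce full-length amplicons from such long converted DNA. The methylated nucleotide can make amplification efficient while pairing normally with guanine.

Reactions will start with dCTP and 5-methyl-dCTP at 100 µM apiece and the remaining dNTPs at 200 µM apiece, using a long-range polymerase compatible with uracil and the analogue. Because the yield benefit has not been quantified, a pilot will include matched reactions lacking the analogue. Gel samples taken across cycles 15–30 will identify the lowest sufficient cycle number. Weak yields will prompt adjustment of the methylated proportion first and extension temperature second.

Sequence quality control will look for approximately 40–60% cytosine conversion. Distinct patterns will provide template counts, with a coverage target of at least 100-fold per template. Untreated aliquots will be sequenced to recover the original bases, and molecules that switch haplotype will be excluded as chimeras. Phase will be reported from a consensus of ten or more templates per haplotype.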